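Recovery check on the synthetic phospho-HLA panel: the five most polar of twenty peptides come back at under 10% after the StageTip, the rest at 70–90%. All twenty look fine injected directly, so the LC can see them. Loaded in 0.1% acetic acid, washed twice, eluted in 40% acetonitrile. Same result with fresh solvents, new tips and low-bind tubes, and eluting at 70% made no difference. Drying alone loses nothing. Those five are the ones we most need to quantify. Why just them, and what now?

Those five are almost certainly washing through the StageTip during loading or washing. Phosphate makes an already polar peptide bind C18 poorly, and acetic acid is a weak ion-pairing agent that does little to help. That also explains why stronger elution changed nothing. They can still survive direct injection because the analytical column retains better and has no washes going to waste.

I would do the following with the synthetic panel:

1. Confirm where they go. Collect the flow-through, each wash and the eluate separately, then dry and inject them. Peptides in the flow-through never bound, while peptides in the washes bound too weakly.

2. In parallel, switch to TFA, which is the simplest fix. Condition with methanol and then 80% acetonitrile, equilibrate thoroughly with 0.1% TFA, and load in 0.5% TFA. Keep the sample free of organic solvent, including DMSO from the stocks, since even a few percent can matter.

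3. Make binding easier. Use two or three disks, load 20 to 50 µL slowly, and pass the flow-through over again. Wash once with 20 µL of 0.1% TFA and keep your 40% acetonitrile elution.

4. Compare a hydrophilic interaction (HILIC) tip, which retains polar peptides. Equilibrate 10 µL of polyhydroxyethyl aspartamide resin in 90% acetonitrile with 20 mM ammonium formate, pH 3. Dissolve dried peptides in 10 µL of 200 mM ammonium formate, add 90 µL acetonitrile and load. Wash with 100 µL equilibration solvent and elute twice with 100 µL of 50% acetonitrile, 0.2% acetic acid. Phosphopeptide recovery is uncertain, so check all twenty.

5. If recovery is still poor, try 0.1% heptafluorobutyric acid for loading and washing on C18. It retains peptides with basic residues more strongly, but can linger in the LC-MS and suppress signal, so dry the eluate well.

6. If that fails, pass the C18 flow-through over porous graphitic carbon, elute with 40 to 60% acetonitrile in 0.1% TFA, and pool the eluates. Keep C18 first, because hydrophobic peptides can be hard to recover from carbon.

If your real samples are already low in salt and free of protein and particles, you could skip the tip, although a trap column can lose the same peptides.

For quantification, add heavy-labelled versions of the five before cleanup. They correct for variable losses but cannot restore sensitivity, so aim for reproducible recovery above about 50% before committing samples.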